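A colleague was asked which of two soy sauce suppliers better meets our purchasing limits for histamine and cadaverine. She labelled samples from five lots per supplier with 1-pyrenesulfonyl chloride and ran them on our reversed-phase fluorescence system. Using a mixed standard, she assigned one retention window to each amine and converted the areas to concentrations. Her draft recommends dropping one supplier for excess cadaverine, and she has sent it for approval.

The recommendation should wait, because some of that cadaverine could be histamine. Even when labelling is complete, histamine can yield three well-separated excimer peaks of equal, doubly labelled mass, the last just behind cadaverine's single peak. This rests on little evidence, so test it here. Run a histamine-only series and a reagent blank, locating every excimer peak that increases with concentration from the start of the gradient to its end. Bring the cadaverine pair to a resolution of 1.5 or more, reinject, and total histamine's areas in standards and sauces. Then reassess both suppliers.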